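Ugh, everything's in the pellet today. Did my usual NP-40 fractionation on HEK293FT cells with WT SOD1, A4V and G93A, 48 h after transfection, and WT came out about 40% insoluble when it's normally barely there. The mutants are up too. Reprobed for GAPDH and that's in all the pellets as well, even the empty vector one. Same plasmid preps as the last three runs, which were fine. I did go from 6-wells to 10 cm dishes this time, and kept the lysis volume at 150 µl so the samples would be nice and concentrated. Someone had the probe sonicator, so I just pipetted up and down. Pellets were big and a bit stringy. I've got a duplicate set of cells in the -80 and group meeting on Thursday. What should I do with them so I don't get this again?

This is almost certainly incomplete lysis. A 10 cm dish has about six times the area of a well, so you had far too little buffer per cell, and without sonication the stringy DNA trapped soluble protein. GAPDH in the empty vector pellet is the giveaway, so don't use today's mutant numbers either.

Lyse each frozen pellet in 900 µl to 1 ml of cold NP-40 buffer with protease inhibitors, adding it before the cells thaw. Resuspend completely, leave on ice for 20 to 30 minutes, and sonicate at your usual settings until the lysate pipettes without threads. Save a little as the total, then spin as usual. Wash the pellet in 500 µl to 1 ml of lysis buffer, dispersing it fully, and spin again. For a stronger signal, dissolve that final pellet in a small volume of SDS buffer, keeping the pellet to supernatant loading ratio the same as in earlier runs.

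Book the sonicator now, since it keeps this run comparable with the other three. If you can't get it, add Benzonase at about 50 U/ml with 2 mM magnesium chloride in EDTA-free buffer for 30 minutes on ice, or longer if still viscous. Ten or so passes through a 25G needle also work, starting with a 21G if it clogs.

As these are your only spares, check that the empty vector gives a compact, non-stringy pellet before thawing the rest. On the blot, GAPDH should be essentially absent from the pellets and WT back to barely there. If GAPDH lingers, the pellets need another sonication and wash, so hold back half of each before adding SDS.

Freezing can shift solubility a little, so compare the mutants with WT within this set. If time runs short, your three good runs are enough to show on Thursday.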